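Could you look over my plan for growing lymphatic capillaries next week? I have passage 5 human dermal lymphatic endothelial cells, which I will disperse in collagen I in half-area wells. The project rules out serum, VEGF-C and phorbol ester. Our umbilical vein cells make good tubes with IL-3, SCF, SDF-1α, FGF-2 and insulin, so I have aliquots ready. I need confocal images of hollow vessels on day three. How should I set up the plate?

Your vein cell medium needs four drugs added at the first feed. With those factors alone, lymphatic cells mostly make cords with few lumens, which then appear to come apart. Excess contractility and regression signaling are suspected, though unproven.

Seed 2 million cells/mL in 2.5 mg/mL collagen I and allow 30 minutes for polymerization. Have Medium 199 ready with insulin-containing Reduced Serum Supplement II, 50 ng/mL FGF-2, and 40 ng/mL each of IL-3, SCF and SDF-1α.

To this, add 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6. Feed as soon as the gels set, renew everything at 48 hours, and fix at 72 hours.

Expect vacuoles, opening lumens and branched networks over days two to three. Stain for CD31, verify lumens in confocal cross-sections, and measure tube area at positions chosen beforehand.

The evidence is mainly images from one laboratory, so include factors-only wells and film both conditions from seeding. Stability past day three is not established.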